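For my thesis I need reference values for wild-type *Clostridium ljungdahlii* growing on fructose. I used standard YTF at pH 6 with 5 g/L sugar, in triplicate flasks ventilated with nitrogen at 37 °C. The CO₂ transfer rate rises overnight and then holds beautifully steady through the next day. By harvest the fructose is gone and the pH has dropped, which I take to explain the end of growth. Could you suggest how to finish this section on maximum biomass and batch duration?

Repeat the cultivation with 20 µM added iron(II), using 8 mg/L ammonium iron(II) sulfate hexahydrate, beside plain YTF from the same preculture. Standard YTF contains too little iron for this organism. Expect the supplemented batch to take about half as long and become roughly two-thirds denser.

Your steady rate is the warning. A multiplying population should release CO₂ ever faster, whereas cells lacking iron work through the remaining sugar at a constant pace and add little biomass. They do so reproducibly, and the pH falls as they go, which makes acid a tempting explanation.

To establish the cause for your thesis, work through these steps.

1. Measure fructose across the steady phase to show that carbon is still available. True exhaustion produces a steep drop after an exponential rise.
2. Prepare YTF without fructose and avoid transferring any with the cells. An early peak that survives belongs to growth on the complex components.
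3. Raise yeast extract and tryptone twofold, individually and jointly. Expect this merely to delay the plateau, suggesting that they supply a little of what is missing.
4. Test other trace nutrients one at a time, and include iron(II) chloride at 20 µM to exclude ammonium and sulfate effects. Should nothing help, examine pH and product inhibition.
5. Set up 0, 5, 10 and 20 µM added iron. Regress the CO₂ accumulated when each plateau begins on added iron, obtaining intercept a and slope b. Treat plateau-free cultures as lower bounds. Your medium contributes approximately a/b, and the addition needed is (expected total CO₂ − a)/b. Two CO₂ per fructose gives about 56 mmol/L in total.
6. Confirm that the chosen addition lets the rate increase right up to fructose depletion, and take your reference values from those cultures.

The suggested dose has little replication across ingredient lots, so trust your own titration. Hold iron constant in later enzyme comparisons, because it also shifts products from acetate towards ethanol.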